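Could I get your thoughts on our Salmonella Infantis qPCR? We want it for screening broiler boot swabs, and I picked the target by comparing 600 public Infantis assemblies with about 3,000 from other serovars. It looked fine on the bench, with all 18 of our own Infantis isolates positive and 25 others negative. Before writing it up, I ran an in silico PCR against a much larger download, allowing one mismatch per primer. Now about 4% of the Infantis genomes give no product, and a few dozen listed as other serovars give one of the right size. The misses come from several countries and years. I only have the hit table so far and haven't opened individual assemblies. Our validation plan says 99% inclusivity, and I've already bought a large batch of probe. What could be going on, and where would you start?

My best bet is mislabelled public genomes, which would explain errors in both directions. Keep the probe, and start by retyping the download with SeqSero2 and SISTR, plus MLST, discordant genomes first. Stored serovars don't always reproduce, even with the same program.

Most Infantis are ST32, but MLST and SISTR's cgMLST label can miss an antigenically different relative. Where calls conflict, build a tree of the disputed antigen locus (fliC, fljB or rfb) and cluster the genomes with confirmed references. Relabel when both support your antigen call, and otherwise mark them unresolved.

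For those still discordant, BLAST the amplicon with about 2 kb of flanking sequence and look for these causes:

- A target split across contigs or missing from a poor assembly gives a false miss. Map the raw reads, and count it as present if it is intact at normal depth.
- True absence suggests a divergent lineage or a mobile target, such as a prophage or the pESI plasmid. Check the neighbouring genes and whether the misses cluster on a tree. This needs a second or replacement marker.
- Primer site variants may still amplify, so test an isolate or synthetic template, then shift the primer or add a degenerate base if needed.
- Other serovars may share the region. Check whether the probe matches too, since a product alone won't give a signal. If it does, confirm positives with a second marker or culture, especially for serovars found in broilers.

Recalculate inclusivity with and without unresolved genomes, using the same typing and quality filters for every genome, and report the exclusions. If it remains below 99%, a duplex would still use your probe. Before writing up, test more diverse isolates and spiked boot swab enrichments, as your 18 may represent one clone.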